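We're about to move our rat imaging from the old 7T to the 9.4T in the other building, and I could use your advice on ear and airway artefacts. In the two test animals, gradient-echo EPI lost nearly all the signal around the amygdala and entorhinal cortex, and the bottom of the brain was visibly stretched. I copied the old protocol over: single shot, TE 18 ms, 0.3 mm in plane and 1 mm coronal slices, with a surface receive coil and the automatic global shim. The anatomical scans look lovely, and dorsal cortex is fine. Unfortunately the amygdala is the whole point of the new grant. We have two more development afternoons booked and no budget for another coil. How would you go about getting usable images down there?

I'd switch to spin-echo EPI with a local shim. Air in the ear cavities distorts the field more at 9.4T, and spin echo recovers the dropout, at some cost in BOLD sensitivity.

On the first afternoon, shim from a field map over the brain, including both amygdalae but excluding the ears. Try TE around 30 ms and 0.5 mm slices. To reduce stretching, shorten the readout with higher bandwidth or two segments, and collect reversed phase-encoding images for correction. Compare against gradient echo at TE 10 to 12 ms with the same slices.

On the second, try filling the ear canals with Fomblin, although middle ear air will remain. Choose by amygdala temporal SNR and, ideally, a CO2 response. If both sequences are noisy, use 0.4 mm in plane, since the surface coil is weak at that depth.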